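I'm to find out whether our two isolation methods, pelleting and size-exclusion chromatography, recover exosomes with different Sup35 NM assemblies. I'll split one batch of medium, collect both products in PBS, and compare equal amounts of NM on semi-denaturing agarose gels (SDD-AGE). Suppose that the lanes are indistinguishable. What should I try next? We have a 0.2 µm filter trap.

Both tools on hand define an assembly by how it behaves under one treatment. Any variant that behaves differently drops out of the tally. R-loops, where RNA invades a DNA duplex, are often counted by what RNase H digests. Some resist, probably because the displaced strand folds very stably, and so they go uncounted.

My treatment is SDS. The gel keeps only resistant assemblies and separates small ones badly, while the filter leans further towards large aggregates. I would underrate small oligomers twice and might declare the methods interchangeable.

Matching agarose lanes can hide very different oligomer populations, so my next move is to cross-link aliquots that have never met detergent. I'll add 5 µL of fresh 0.015% glutaraldehyde to 10 µL of vesicles, giving 0.005%, incubate for 15 minutes at 37°C, and quench with Tris before SDS-PAGE and blotting. I also need exosomes with only soluble NM, isolated both ways, since they can produce a smear that a lysate control wouldn't show.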